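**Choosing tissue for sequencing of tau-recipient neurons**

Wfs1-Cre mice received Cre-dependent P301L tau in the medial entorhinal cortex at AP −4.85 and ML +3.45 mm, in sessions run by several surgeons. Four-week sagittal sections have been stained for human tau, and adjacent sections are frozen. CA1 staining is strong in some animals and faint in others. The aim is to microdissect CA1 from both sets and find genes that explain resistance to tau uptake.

**Possible cause:** Faint CA1 may have been exposed to less tau. Even with Wfs1-Cre, the destination depends on depth. DV −3.3 gives CA1-selective spread, whereas −3.7 gives dentate spread with weaker CA1 labeling. Your "resistance genes" could therefore reflect needle placement.

**Check:** Map each injection's center and ventral extent, and classify it blind to hippocampal staining. From about 0.9 to 3.2 mm lateral, count CA1 and dentate somata with at least twice the tau signal of negative neurons in the same image. Divide by subfield area and subtract dentate density from CA1 density. Expect positive values dorsally and, tentatively, negative values ventrally.

**Remedy:** Compare strong and faint CA1 only among dorsal placements, and handle ventral animals separately. Before sequencing, check for stray transgene RNA by in situ hybridization, since CA1 also expresses Wfs1. Confirm that one-week tau is largely entorhinal.

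**Limit:** The evidence is too sparse to set a cutoff depth. Calibrate both depths with a Cre-dependent reporter and Wfs1 and reelin staining.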